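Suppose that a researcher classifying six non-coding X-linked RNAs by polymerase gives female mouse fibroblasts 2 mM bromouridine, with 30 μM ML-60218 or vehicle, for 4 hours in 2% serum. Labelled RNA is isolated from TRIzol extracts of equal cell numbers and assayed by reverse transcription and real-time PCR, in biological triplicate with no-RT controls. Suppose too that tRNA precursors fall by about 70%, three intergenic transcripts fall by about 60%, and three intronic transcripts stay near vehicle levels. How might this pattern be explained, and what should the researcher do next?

Bromouridine capture reports RNA made during the pulse, so pre-existing stable transcripts should not hide a response. ML-60218 must also work in mouse cells under these conditions, and the 70% fall in tRNA precursors shows that it does. Against that benchmark, a 60% fall is close to the response expected of a Pol III product.

One concern is that toxicity or reduced bromouridine uptake lowered labelled RNA generally, which normalising to cell number would not correct. That would require a loss of more than half the overall signal, and the intronic transcripts should then have fallen too. Their stability makes this unlikely. A selective, indirect effect on Pol II remains possible, but is less economical given the short treatment and the close match to the tRNA response.

A more relevant limit is that classification by inhibitor assumes each amplicon reports one transcription unit, as it largely does for a conventional gene. An intronic amplicon can also report the host pre-mRNA, which is well represented in newly made RNA. If the host supplied 90% of the signal, a 70% fall in an embedded Pol III transcript would lower the total by only 7%. This is plausible in an expressed host gene. It leaves the bulk signal attributable to Pol II, but prevents any claim that an independent intronic RNA has been classified.

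The likeliest explanation is that the three intergenic RNAs depend on Pol III, while the intronic signals come mainly from Pol II, quite possibly as host pre-mRNA. The researcher should next repeat the labelling with Pol II inhibited, for example using α-amanitin at a selective dose with adequate pretreatment, and include a known pre-mRNA and tRNA precursors as controls. The intronic signals should fall while direct Pol III products are relatively spared. Strand-specific reverse transcription, neighbouring intronic amplicons and end mapping would then show whether the intronic RNAs are separate transcripts.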